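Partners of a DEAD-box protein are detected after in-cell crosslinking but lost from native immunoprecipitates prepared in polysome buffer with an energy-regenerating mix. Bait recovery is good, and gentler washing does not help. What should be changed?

Leave out the energy-regenerating mix and try replacing the magnesium with EDTA. DEAD-box proteins release RNA, and many of their partners, during ATP turnover, which needs magnesium. Your buffer keeps that cycle running in the lysate, where released partners become too dilute to rebind. That would explain why crosslinking works and gentler washing does not.

Omit the ATP, GTP, creatine phosphate, creatine kinase and magnesium, and lyse with 1 mM EDTA and RNase inhibitor. Keep the extract concentrated, bind for an hour at 4 °C, and retain EDTA in the washes. Chelation may not help every helicase, and you should skip it if the interaction needs intact ribosomes or divalent metals.

Some partners need nucleotide while others are displaced by it, so also try 2 mM AMP-PNP with about 5 mM magnesium chloride instead of EDTA, retaining magnesium and 0.5 mM analogue in the washes. Some family members clamp poorly with AMP-PNP, so ADP with beryllium fluoride is the next choice, handled with care because beryllium is highly toxic.

The quickest test is to split one cell pellet four ways and lyse with the original mix, EDTA, magnesium alone, or magnesium plus AMP-PNP, then compare partner signal relative to bait. Rescue by omission alone implicates the mix, and further improvement with EDTA or the analogue points to a stalled complex. Treat some of the best lysate with RNase A without inhibitor to test RNA dependence. If rescue in magnesium is only partial, endogenous ATP may be competing, and you can deplete it with hexokinase and 10 mM glucose.

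Blot the inputs and pellets too, because the next likeliest cause is that the partner-bound pool sits in granules or heavy RNPs that are lost during clearing, leaving plenty of free bait to recover. If so, clear at about 2,000 g or sonicate briefly. If the partners are soluble but still absent, try an antibody against another epitope, since yours may favor free protein.

Changing the motif II glutamate to glutamine traps some helicases' complexes but can weaken partner binding in others, even while clamping RNA, so adopt it only if it outperforms wild type. Keep expression brief, as the mutant can be dominant negative. Otherwise, the interaction may simply be too short-lived for native IP, and your crosslinking protocol is a sound way forward, with an equally crosslinked IgG control.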